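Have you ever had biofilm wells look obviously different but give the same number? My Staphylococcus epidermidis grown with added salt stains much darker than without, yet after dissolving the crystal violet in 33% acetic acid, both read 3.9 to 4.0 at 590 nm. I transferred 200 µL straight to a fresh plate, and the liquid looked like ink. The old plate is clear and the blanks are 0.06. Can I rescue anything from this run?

You can very likely rescue it, provided you still have the purple liquid. Readings of 3.9 to 4.0 are the reader's ceiling, where almost no light gets through, so quite different amounts of dye give the same number. The clear original plate and low blanks suggest that extraction and background are fine.

Mix each well, then transfer 20 µL into 180 µL of 33% acetic acid in a fresh plate. Read at 590 nm, subtract a blank treated the same way and multiply by ten. Aim for readings of about 0.1 to 1.5, and dilute further if needed. Run a few wells at 1:20 too, which should give half the blank-corrected 1:10 value if you're in the linear range.

If the wells have partly evaporated, bring them back to 200 µL first. If they've dried out, redissolve in 200 µL of the acetic acid, as the dye will still be there. If the liquid has been thrown away, report both conditions as above range and repeat, because these numbers can't show that they're equal.

Next time, keep the growth conditions and build the dilution into the protocol, sealing and saving the extracts until you've seen the readings. Record culture OD600 before washing as well, so you can tell whether salt changed growth along with the biofilm.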